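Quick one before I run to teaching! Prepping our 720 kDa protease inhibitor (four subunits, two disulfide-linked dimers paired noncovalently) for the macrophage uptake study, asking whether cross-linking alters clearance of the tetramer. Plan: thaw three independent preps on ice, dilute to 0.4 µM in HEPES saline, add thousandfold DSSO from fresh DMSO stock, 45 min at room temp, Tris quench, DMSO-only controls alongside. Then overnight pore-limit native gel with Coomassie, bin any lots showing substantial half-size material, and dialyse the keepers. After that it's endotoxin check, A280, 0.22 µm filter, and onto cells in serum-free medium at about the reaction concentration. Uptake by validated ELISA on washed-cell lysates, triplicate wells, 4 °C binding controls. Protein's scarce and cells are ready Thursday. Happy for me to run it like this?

This protein sounds like alpha-2-macroglobulin, and the important issue is whether the gel reports the form that macrophages will meet. A thousandfold excess of DSSO is about 0.4 mM. Some will form bridges, but much will attach at one end and hydrolyse, replacing positive lysine charges with negative ones. Tetramers lacking a bridge between their two dimers could therefore be weakened while remaining assembled in HEPES saline.

An overnight pore-limit run then subjects them to hours of low-salt, usually alkaline buffer, an electric field and possible warming. Charge repulsion is less screened, and dimers that separate migrate apart and cannot readily rejoin. A half-size band could thus arise during electrophoresis. DMSO controls would not expose this artefact, because they lack the modified lysines. The dissociation could also be real, but the gel cannot tell which, and binning on it risks wasting usable protein.

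Conformation is a separate concern. If its thioesters are cleaved, alpha-2-macroglobulin collapses into a compact tetramer that binds LRP1 and is rapidly cleared. Tris is bulky and much less effective at triggering this than methylamine, so a brief quench need not be replaced. However, modification or earlier storage could alter conformation, and a pore-limit gel may barely separate forms of equal mass.

The remaining steps look sound. Dialysis removes spent reagent and DMSO, serum-free medium avoids competing serum inhibitor, and cold controls estimate surface binding. Dosing near the reaction concentration makes dissociation through dilution unlikely, and the validated ELISA should serve provided its validation covered modified protein.

Go ahead with the cross-linking, with two precautions. Before discarding anything, assess a small dialysed aliquot by analytical size exclusion in physiological saline near the dosing concentration, and let that decide which lots are tetrameric. Also run a short conventional native gel beside untreated and methylamine-treated references to look for compaction, allowing for charge shifts. I am fairly confident that the overnight gel alone is an unsafe basis for rejection, though unsure how much dissociation it will cause.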